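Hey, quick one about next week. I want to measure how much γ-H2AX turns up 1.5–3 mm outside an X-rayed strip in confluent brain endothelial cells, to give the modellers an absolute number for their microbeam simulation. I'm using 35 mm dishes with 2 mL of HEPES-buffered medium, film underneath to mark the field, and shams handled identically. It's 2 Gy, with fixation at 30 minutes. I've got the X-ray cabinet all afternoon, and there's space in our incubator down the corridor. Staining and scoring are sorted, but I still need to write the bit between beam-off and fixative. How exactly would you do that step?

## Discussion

The natural move is to carry the dishes to the incubator for thirty minutes, assuming that the damage pattern is set at beam-off. For direct hits and scattered photons, it is. But could the walk itself change what you find outside the strip? You also irradiate the medium above those cells, producing hydrogen peroxide, and the cells can release signalling molecules of their own.

In still liquid, a small molecule diffuses roughly two millimetres in half an hour, which puts your scoring band right on the slope of that gradient. Carrying 2 mL in a 35 mm dish would mix it within seconds, either delivering material to those cells early or diluting it away. The peroxide yield from 2 Gy is small, so I can't be sure of the size or direction of the effect, but your out-of-field signal will be small too. Shams won't correct it, because they contain no irradiated medium to redistribute, and the film records only dose. An absolute number could therefore partly reflect your walk down the corridor, which the simulation presumably omits.

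Staying put risks pH drift and cooling. HEPES should cover the pH for thirty minutes, and you have the cabinet all afternoon. Cooling would slow focus formation, but that is easy to prevent.

So I would leave each dish exactly where it was irradiated, lid on and untouched, for the full thirty minutes. Set it beforehand on a vibration-free 37°C warmer, with the film in place, and let the medium settle and equilibrate before exposure. At thirty minutes, aspirate in one smooth action and immediately add fixative, there if permitted, or at the nearest hood once drained. Run the shams the same way, and tell the modellers that the number applies to unstirred medium.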